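A flat trace tempts you to write "inactive". Yet a mutant bacteria-dissolving enzyme may leave its test suspension cloudy long after the normal enzyme has finished, and then clear it quickly. Only a recording lasting hours distinguishes hesitation from failure.

Similarly, Bacillus bacteria answer the energy-depleting compound CCCP in minutes, but mycophenolic acid in hours, probably because it acts indirectly. In both examples, a window sized for the speedy case excludes the slow one.

**Exercise**

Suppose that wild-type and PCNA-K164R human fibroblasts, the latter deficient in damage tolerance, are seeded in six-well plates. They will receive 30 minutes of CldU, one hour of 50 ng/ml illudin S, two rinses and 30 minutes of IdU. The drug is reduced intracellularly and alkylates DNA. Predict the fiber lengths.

**Solution**

Nothing here allows time for an indirect agent to act, and effects sampled before they mature are underestimated. Illudin S matches the slow stressor, while IdU labeling matches the brief recording. Mutant tracks will be only slightly shortened, falsely implying that the mutation hardly matters.

The drug's effect on replication unfolds over hours after washout, probably because activation delays the lesions. Keep CldU before treatment, but insert three hours in drug-free, label-free medium before IdU. Mutant tracks should then shorten clearly, while wild-type tracks change little. The lag matters more than whether the colors meet, so report median IdU length over median CldU length, with equally delayed vehicle controls.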